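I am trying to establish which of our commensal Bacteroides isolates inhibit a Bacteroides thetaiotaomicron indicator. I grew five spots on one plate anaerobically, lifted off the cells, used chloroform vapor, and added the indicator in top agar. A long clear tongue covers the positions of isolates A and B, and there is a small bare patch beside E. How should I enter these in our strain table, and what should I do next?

Most people would start by entering A, B and E as positive. Yet one strain could explain all three. Some Bacteroides peptides penetrate agar poorly and appear to be swept across it during pouring, clearing the lawn over inactive neighbors and in remote patches.

Enter all five as unresolved. Give each a separate plate, mark its footprint, and include a producer-free control. Credit strains that repeatedly inhibit alone, however untidily, while the control stays confluent. The sweeping is inferred from patterns, so vary your pouring direction to test it. Wider spacing is no substitute, because no safe distance is known.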